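Can tidying data throw away a discovery? Microbiologists who sort gut bacteria with a sugar-binding protein often discard species undetected in the unsorted sample. Yet sorting can lift rare cells into view, so some rejects are real binders, as testing them in pure culture can reveal.

A requirement that common organisms meet easily can be impossible for uncommon ones.

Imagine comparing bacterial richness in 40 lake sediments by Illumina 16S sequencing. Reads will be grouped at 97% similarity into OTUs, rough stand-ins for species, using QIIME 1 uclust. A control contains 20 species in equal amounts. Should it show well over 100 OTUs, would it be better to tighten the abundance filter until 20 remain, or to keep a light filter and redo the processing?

The first option lets common organisms set the bar for everyone, and so concentrates its errors among the rare. Scarce sediment bacteria would go the way of the overlooked binders, making diverse lakes look poor while the control looked perfect. Here, though, leniency alone is insufficient, because the control's surplus points to real faults in the data.

Take the second route, and never raise the cutoff merely to make the control add up. Delete OTUs seen only once or twice, and begin with a threshold of 0.005% of all reads. Try neighbouring values on the sediments themselves, lowering it if believable, locally abundant OTUs are lost. Search the control's extras for chimeras, which are artificial splices of real sequences, and for matches to other samples, which suggest contamination. Then replace uclust, which can leave hundreds of false OTUs, with UPARSE, mothur or a denoising program, which usually leave far fewer.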